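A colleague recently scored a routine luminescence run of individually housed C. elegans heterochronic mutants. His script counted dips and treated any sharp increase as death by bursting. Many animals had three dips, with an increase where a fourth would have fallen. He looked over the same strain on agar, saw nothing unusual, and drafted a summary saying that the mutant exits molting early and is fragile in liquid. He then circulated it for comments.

Neither early exit nor bursting has been shown. An increase that takes the place of a dip can mark a molt at which the animal cannot shed its pharyngeal cuticle. The script would discard that molt and record a death that may not have happened. The agar check offers no reassurance, since this defect can appear only in liquid.

The essential revision is to inspect the animals that produced the signal. He should halt a repeat run after the increases, retrieve affected worms and same-genotype worms with ordinary traces, and pair each with its recording. Differential interference contrast images should cover both head and vulva. Old cuticle anchored through the mouth plug indicates failed shedding, whereas tissue spilling from the vulva indicates bursting. Retained late-stage embryos would weigh against immediate death.

He should not simply relabel every increase, because the association rests on endpoint imaging of one double mutant. Where his images confirm it, the summary should describe a four-molt program with a defective fourth molt and specify the culture conditions.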